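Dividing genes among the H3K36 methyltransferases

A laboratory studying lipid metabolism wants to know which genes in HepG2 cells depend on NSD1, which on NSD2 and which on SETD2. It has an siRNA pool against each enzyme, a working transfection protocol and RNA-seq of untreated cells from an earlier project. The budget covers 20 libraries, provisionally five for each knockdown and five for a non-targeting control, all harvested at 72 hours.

Establish that each enzyme is expressed before dividing the libraries. NSD1 is widespread in normal tissues, but its mRNA in HepG2 is about 1% of TBP or less. Its five libraries would probably record only noise and off-target changes, which are easily mistaken for target genes.

In the untreated data and one independent dataset, divide each gene's abundance by the protein-coding total and multiply by 1,000,000. Compare with TBP, and suspect anything below roughly 1 part per million. Then run RT-qPCR and western blots on the laboratory's own stock beside an expressing line. Include a control without reverse transcriptase and read the raw Ct values.

If only NSD2 and SETD2 are detectable, give five libraries each to the control, the two single knockdowns and the double, holding total siRNA constant. Confirm depletion and blot each mark against total H3 before sequencing.

NSD1 knockout phenotypes have been reported in HepG2, and the discrepancy is unresolved. Let the stock decide: a correctly sized band that disappears on knockdown justifies keeping the arm.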